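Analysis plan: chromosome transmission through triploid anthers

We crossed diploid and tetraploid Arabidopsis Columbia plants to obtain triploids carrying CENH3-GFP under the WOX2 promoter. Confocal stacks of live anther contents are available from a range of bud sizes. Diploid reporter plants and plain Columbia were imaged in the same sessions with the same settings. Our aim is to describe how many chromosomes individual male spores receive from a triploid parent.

Only late uninucleate microspores will enter the analysis, because their reporter is visible and their single nucleus remains decondensed. We will identify enlarged, vacuolate cells without doublets and tally dots throughout each nucleus, expecting a peak at seven to eight.

Including younger buds would introduce false counts. Before the mid-uninucleate stage, cells typically show a native green autofluorescent dot resembling a centromere, while their real centromeres are still unlabeled. Because findings differ among laboratories, the analyst must verify that this dot has vanished from stage-matched plain Columbia.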